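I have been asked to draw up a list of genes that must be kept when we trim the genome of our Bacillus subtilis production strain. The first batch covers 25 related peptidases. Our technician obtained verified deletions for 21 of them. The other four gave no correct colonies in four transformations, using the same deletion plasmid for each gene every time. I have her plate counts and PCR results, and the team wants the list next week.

Each gene was attempted with just one plasmid, so I may be looking at the same fault four times over. Peptidases also tend to overlap in function, which makes essential ones uncommon. Putting these four on the list could preserve genes we do not need. I will mark them undetermined.

To judge the failures, I need f, the fraction of known dispensable genes that our workflow fails to delete. Our old records should give a rough value, and I cannot borrow one from another organism. If 25 × f is near four, technical trouble could explain everything. Assuming essential genes always fail and make up a fraction p of the set, each failure is essential with probability p / [p + (1 − p)f]. Guessing p = 0.05 and f = 0.1 gives only about a third.

I will check published deletion collections for verified mutants, then inactivate unresolved genes conditionally and compare growth with controls. Only confirmed loss that stops proliferation in our medium will count as essential. Combined deletions will need their own tests.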